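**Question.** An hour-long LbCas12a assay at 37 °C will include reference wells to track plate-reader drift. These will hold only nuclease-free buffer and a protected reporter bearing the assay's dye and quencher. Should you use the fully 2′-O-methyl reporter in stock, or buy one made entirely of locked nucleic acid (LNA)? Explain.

**Model answer.** An optical mismatch is the natural concern, but the labels are identical.

More subtly, a resistant material is serving as an unchanging baseline, and nominally disabled processes often continue at a reduced rate. A T7 expression plasmid, for instance, can yield protein without T7 polymerase, possibly because the host's polymerase reads it. Likewise, activated LbCas12a can cleave fully 2′-O-methyl or phosphorothioate reporters and raise their baseline, with only full LNA protecting completely. The evidence across labs is mixed, so controls exposed to the enzyme need checking.

Residual cleavage requires a nuclease, however, and these wells contain none. LNA would be guarding against something that never touches the strand. Use the 2′-O-methyl stock and track drift as planned.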